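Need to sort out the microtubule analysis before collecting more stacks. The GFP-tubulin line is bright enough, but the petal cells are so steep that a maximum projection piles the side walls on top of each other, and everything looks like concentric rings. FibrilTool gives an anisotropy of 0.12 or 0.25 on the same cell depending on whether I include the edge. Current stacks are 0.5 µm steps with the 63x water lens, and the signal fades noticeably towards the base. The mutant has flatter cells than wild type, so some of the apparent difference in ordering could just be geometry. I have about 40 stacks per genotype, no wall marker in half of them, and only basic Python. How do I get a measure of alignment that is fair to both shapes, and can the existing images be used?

Measure alignment on the cell surface, within a comparable region in both genotypes. Many existing stacks should be usable, because the tubulin signal can define that surface without a wall marker.

I'd use MorphoGraphX, which needs no Python:

- Check voxel sizes, blur a copy of the stack, detect the surface and build a mesh.
- Project the original signal from a thin cortical band, starting about 1 µm thick.
- Outline cells by hand where necessary and run the fibril orientation analysis on small patches. Averaging a whole cone can make well-ordered hoops cancel out.
- Use the same relative band, perhaps 20 to 50% of the way down from the tip, avoiding the apex and dim base. Report local anisotropy and angle to the circumferential direction, summarised per plant.

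Try five stacks per genotype first, including some with the wall marker to check the surface fit. To test for geometric bias, simulate identical filament patterns on steep and flat cones, blurred to match your microscope. Steep walls suffer from poorer axial resolution, which meshing cannot undo.

If meshing fails, use FibrilTool on thin projections of small patches with similar slope, excluding edges, and limit your claim to those regions. For new stacks, include the wall marker, use roughly 0.25 to 0.3 µm steps, and image folded petals to see the flanks face on.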